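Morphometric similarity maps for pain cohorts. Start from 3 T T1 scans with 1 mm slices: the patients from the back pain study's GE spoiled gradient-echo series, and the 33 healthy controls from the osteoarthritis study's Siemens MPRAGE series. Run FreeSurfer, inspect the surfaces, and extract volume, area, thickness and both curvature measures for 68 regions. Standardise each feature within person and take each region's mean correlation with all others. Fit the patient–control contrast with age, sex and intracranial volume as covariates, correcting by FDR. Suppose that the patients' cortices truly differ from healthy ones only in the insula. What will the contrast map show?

Morphometric similarity depends on where each region sits relative to the others on each feature. Standardising within a person removes uniform offsets and scaling, but leaves regional measurement biases intact. GE spoiled gradient-echo and Siemens MPRAGE images differ in grey–white contrast, intensity uniformity and distortion, so FreeSurfer places surfaces differently in different regions, particularly affecting thickness and curvature. With only five features per correlation, modest shifts can change similarity appreciably.

Here every patient has one acquisition and every control has the other. The map will therefore mix disease with scanner and protocol effects, probably showing significant increases and decreases well outside the insula. The true insular difference may be exaggerated, hidden or reversed. Surface inspection, the covariates and FDR correction cannot remove this systematic bias, and neither a site term nor ComBat can separate site from diagnosis when the two coincide.

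Use controls scanned with the back pain study's own scanner and protocol. Calculate patient–control contrasts within each study, and only then compare the maps.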